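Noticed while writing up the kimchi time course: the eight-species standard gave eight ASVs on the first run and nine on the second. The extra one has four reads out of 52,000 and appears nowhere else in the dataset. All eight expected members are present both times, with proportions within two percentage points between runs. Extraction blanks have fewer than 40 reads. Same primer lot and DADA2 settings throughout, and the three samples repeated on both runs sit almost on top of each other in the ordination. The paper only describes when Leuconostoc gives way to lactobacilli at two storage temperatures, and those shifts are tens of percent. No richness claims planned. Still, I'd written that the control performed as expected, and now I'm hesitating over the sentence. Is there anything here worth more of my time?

No, your control performed as expected, and the sentence can stay. You recovered all eight members on both runs at closely matching proportions, the blanks are nearly empty, and the repeated samples show that the runs agree on real kimchi as well.

Four reads out of 52,000 is less than 0.01% of that library. An occasional extra ASV at that level is ordinary even after DADA2, whether it comes from a residual error or a trace of stray DNA. Identifying it would not change your conclusions, because the shifts from Leuconostoc to lactobacilli are thousands of times larger and you are making no richness claims. There is no reason to rerun anything or adjust the filtering to make it disappear.

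If you would feel better with the numbers on the page, you could write: "All eight expected members of the mock community were recovered in both runs, with relative abundances agreeing within two percentage points between runs. One additional ASV (4 of 52,000 reads) occurred in the second run's mock and in no other sample." Then carry on with the write-up.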